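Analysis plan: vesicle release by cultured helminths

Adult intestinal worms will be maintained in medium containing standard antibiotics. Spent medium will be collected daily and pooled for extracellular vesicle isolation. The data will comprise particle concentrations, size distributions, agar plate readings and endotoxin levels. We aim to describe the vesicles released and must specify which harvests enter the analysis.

Each daily harvest will also undergo a dedicated mycoplasma assay, because contaminated medium can pass both planned checks.

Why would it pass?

Mycoplasma seldom grow on routine agar and contain no endotoxin. They then separate with vesicles during purification.

Positives will be withheld and confirmed by PCR. We will then try washing and culturing fresh worms with ciprofloxacin, penicillin, streptomycin and amphotericin B, and retest. Adult Ascaris suum need ciprofloxacin for mycoplasma-free harvests, a finding reported only briefly and not established for other species. Only harvests passing both plating and the mycoplasma assay will be analysed.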